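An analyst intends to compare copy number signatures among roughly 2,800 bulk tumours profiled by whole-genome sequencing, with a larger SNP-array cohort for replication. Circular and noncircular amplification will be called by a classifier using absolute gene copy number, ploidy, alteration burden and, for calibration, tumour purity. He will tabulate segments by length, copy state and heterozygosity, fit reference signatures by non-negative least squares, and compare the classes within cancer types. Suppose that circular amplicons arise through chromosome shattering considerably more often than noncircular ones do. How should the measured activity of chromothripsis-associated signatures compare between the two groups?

Chromosome shattering and rejoining leave many short or intermediate segments that alternate between copy states, often with interspersed loss of heterozygosity. When some of the fragments form a circle and amplify, they also reach high copy number. A table of segment length, copy state and heterozygosity records these features, so non-negative least squares will assign more segments to chromothripsis-associated signatures in tumours with that history. If shattering is considerably more common behind circular amplicons, that group will contain more such tumours.

Could different amounts of normal tissue create or conceal the contrast? Low purity compresses copy number steps and can cause small segments to be missed. To change the answer, however, it would have to differ substantially and consistently between the two classes within the same cancer type, and nothing here suggests that it does. Comparing within types removes the large purity differences between tissues, and the class calls already use absolute copy number calibrated for purity. Both classes also carry amplifications, which survive dilution well. Even at 40% purity, a 20-copy segment averages about nine copies against a diploid background of two. Some single-copy oscillations will be lost in the least pure samples, but that happens in both groups and mainly adds scatter.

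SNP arrays resolve fewer short segments than sequencing does, so the size of the difference may vary between cohorts. The distributions will also overlap, because some circles form without shattering and some shattered chromosomes yield noncircular amplicons.

Measured activity of chromothripsis-associated signatures should therefore be higher on average in the circular group than in the noncircular group within cancer types, with the same direction in the SNP-array cohort.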